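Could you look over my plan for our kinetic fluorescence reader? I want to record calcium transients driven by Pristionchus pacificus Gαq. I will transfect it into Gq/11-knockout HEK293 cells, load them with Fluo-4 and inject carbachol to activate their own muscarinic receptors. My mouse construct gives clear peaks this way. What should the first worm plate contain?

Put in cells cotransfected with worm Gαq, the chaperone RIC-8A and extra M3 receptor, using 3, 2 and 0.6 µg respectively, plus 2.4 µg empty vector, per 10 cm dish. Calcium release depends on the same upstream steps as IP1 production, where nematode Gαq can stay silent unless both supplements are present. Your mouse peaks cannot exclude this, and trying supplements singly could make you reject both. Findings differ between labs, so check neither, each and both on that plate, looking for dose-dependent peaks above matching wells without Gαq.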